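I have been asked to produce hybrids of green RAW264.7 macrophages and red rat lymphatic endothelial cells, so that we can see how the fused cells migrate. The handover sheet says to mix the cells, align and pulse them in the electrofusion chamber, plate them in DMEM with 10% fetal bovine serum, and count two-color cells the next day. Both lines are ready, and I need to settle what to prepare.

I will plate the pulsed cells in the serum-containing medium, as written. Serum is a problem when these cells must fuse on their own over several days, and then I would change to serum-free DMEM with 1% albumin after attachment. Here the electrical pulse joins the membranes, so the medium only has to support recovery. Starvation would add stress to cells that are already damaged. Tomorrow I will count live, single, two-color cells against an unpulsed mixture and confirm shared cytoplasm and multiple nuclei under the microscope.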